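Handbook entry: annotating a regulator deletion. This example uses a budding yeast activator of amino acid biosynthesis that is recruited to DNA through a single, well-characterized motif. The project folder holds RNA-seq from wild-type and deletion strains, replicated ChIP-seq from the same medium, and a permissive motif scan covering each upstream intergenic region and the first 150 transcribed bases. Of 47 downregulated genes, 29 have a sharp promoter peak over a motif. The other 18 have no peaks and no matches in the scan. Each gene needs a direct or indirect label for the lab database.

The usual approach calls responsive genes with peaks direct and the rest indirect. Its flaw is that ChIP can miss occupied sites, so a gene with a proximal motif and no peak may be wrongly dismissed. Misses can reach about a third for yeast Hap2/3/5, often near transcription start sites, although that rate is not established for other factors. Here, none of the 18 peakless genes has a motif. There is no apparent site for ChIP to have overlooked, and the usual sorting is right.

1. Record the scan window and threshold. The labels depend on having searched all promoters, regardless of peaks, including just downstream of the start site. This scan meets that requirement.

2. Join the expression, peak and motif tables by gene. Binding alone does not show regulation, and an expression change alone does not show binding.

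3. Leave diffuse gene-body signal out of the evidence. Highly transcribed genes can show ChIP enrichment unrelated to specific binding.

4. Label the 29 genes with promoter peaks over motifs "likely direct." Sequence, occupancy and dependence on the activator all agree.

5. Label the remaining 18 "likely indirect." They lack both a peak and the sequence that recruits this protein. Keep the word "likely," because these data do not identify the intervening regulator.

6. Enter "none" for unresolved candidates. That category is for responsive genes with a motif but no peak. Such genes would stay possibly direct, even after a second negative ChIP, until tested by motif mutation or by UV damage footprinting, which needs neither crosslinking nor antibodies.

7. Submit the table without ordering further binding assays. Both follow-up tests need a motif to examine, and these 18 promoters offer none.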